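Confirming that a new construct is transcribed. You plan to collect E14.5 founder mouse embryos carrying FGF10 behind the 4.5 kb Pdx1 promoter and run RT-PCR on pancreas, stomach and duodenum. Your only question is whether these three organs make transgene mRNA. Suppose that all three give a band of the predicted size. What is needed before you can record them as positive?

A hasty call could mistake endogenous Fgf10 transcripts or integrated transgene DNA for transgene mRNA. The usual primer design and controls deal with both, and your choice of organs is sound.

This construct is also active in lung, which it malforms in about half of founders, sometimes in just one lobe. A collection limited to digestive organs therefore misleads anyone who is claiming restricted expression or explaining deaths around birth. You are asking only whether three named organs contain the transcript, and their own RNA settles that regardless of the lung.

1. Genotype each embryo from yolk sac or tail. Keep several founders, since expression varies with integration, and keep nontransgenic littermates as negatives.
2. Dissect pancreas, stomach and duodenum in cold, RNase-free buffer. Trim the boundaries carefully, clean the tools between organs, and freeze each organ in its own tube without pooling embryos.
3. Extract the RNA and treat it with DNase.
4. Divide each preparation between reactions with and without reverse transcriptase.
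5. Amplify with a pair of primers specific to the transgene transcript, for example one in the FGF10 coding region and one in a transcribed part of the vector. Include a water blank.
6. Amplify a housekeeping transcript from each cDNA. If it fails, repeat that preparation before scoring the organ.
7. Inspect the controls. A band without reverse transcriptase points to DNA carryover and calls for another DNase treatment. A band in a littermate calls for checking its genotype, the specificity of the primers and possible contamination.

When the predicted band appears and the negative controls are clean, record that organ in that founder as making transgene mRNA at E14.5. Go ahead with the three organs as planned.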